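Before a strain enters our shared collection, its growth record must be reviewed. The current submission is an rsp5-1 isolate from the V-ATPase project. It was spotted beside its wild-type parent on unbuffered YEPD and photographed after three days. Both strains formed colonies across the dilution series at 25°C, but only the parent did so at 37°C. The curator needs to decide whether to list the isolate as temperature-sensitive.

A hasty review could mistake a dead culture or a bad plate for temperature sensitivity by looking only at the empty row. The routine controls below exclude those errors.

1. Read the medium on the record, because a restrictive temperature applies to a particular medium. YEPD buffered to pH 5, often used for V-ATPase work, lets rsp5-1 and glc7-12 single mutants grow at 37°C. On that medium, it is their double mutants with a vma deletion that grow very poorly. This submission used unbuffered YEPD, so that suppression does not apply and the plates can be read normally.

2. Inspect the mutant at 25°C. Colonies across the series show that the suspension was alive and dense enough to score. Too few cells would have left gaps at both temperatures.

3. Inspect the parent at 37°C. Its growth shows that the warm plate could support yeast and that the incubator was not hot enough to stop a healthy strain.

4. Compare the two rows on the warm plate. Give most weight to the dilute spots, since a heavy inoculum can leave a visible film without sustained division. Here the parent forms colonies and the mutant does not, which is the expected behavior of rsp5-1.

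5. Enter the phenotype as "temperature-sensitive at 37°C on unbuffered YEPD, scored on day three." Attach both photographs so that later users can reproduce the conditions and compare their own plates.

6. Grow the culture for freezing at 25°C, starting from the permissive plate. Cells taken after prolonged incubation at 37°C may be dead or enriched for revertants.

This isolate passes each check. The curator should accept it as temperature-sensitive, and no further growth test is needed for that listing.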